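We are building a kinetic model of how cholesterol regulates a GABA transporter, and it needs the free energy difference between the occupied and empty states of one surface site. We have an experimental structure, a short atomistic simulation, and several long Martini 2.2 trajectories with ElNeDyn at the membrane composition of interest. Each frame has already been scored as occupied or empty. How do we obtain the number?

Putting the pooled occupancy p straight into ΔG = −RT ln[p/(1 − p)] could give the free energy of a misshapen site. ElNeDyn's springs join backbone beads, leaving an inward-facing side chain able to turn into the membrane with no warning from backbone RMSD.

Suppose a fraction f of frames has the native orientation. Counting occupied frames in each class gives

p = f·p_native + (1 − f)·p_flipped.

If the flip is artificial, the error is therefore (1 − f)(p_flipped − p_native). Obstruction makes it negative, and new contacts can make it positive. A fivefold error in the odds shifts ΔG by about 4 kJ/mol.

How often this happens is unknown, so measure it. Track each bulky lining residue's tip-to-core distance x against its value x₀ in the bead-mapped structure, and calculate occupancy for each class. Count a flip as artificial when experimental and atomistic evidence consistently point inward.

If such a flip changes occupancy, or native frames are scarce, rerun from the native orientation with ½k(x − x₀)² applied throughout. A harmonic well has variance RT/k, so start at k = RT/σ², using the atomistic standard deviation σ. Verify x, then calculate ΔG.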